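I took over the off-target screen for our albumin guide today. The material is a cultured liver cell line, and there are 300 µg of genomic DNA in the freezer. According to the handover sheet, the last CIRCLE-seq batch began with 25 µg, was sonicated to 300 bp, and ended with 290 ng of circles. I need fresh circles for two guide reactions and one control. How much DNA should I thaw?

My first question is whether the shearing is costing more than I can afford. Sonication sometimes leaves almost no circles, and with a scarce sample I would try enzymatic fragmentation before asking for more material. Here, though, 290 ng divided by 25,000 ng is about 1.2%, which is normal for the standard protocol.

Three reactions take 750 ng. Dividing by that recovery gives roughly 65 µg, well within my stock. I have no reason to change a working preparation, so I will thaw 75 µg and sonicate it with the existing settings.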